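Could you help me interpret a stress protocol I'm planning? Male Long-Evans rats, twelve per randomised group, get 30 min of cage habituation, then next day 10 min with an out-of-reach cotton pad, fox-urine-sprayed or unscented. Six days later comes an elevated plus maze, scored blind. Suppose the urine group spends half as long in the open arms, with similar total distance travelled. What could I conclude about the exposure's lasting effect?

I'll start with what each group actually experiences. Both get the same handling, habituation and cotton pad, so those cannot create a group difference. The pad is out of reach, which largely excludes eating the urine, carrying it on the fur or shredding the cotton. What differs is essentially ten minutes of airborne urine volatiles.

Could any unfamiliar smell do the same? An unscented pad cannot separate predator recognition from novelty or pungency, and a new smell can certainly alter behaviour while it is present. To explain this result, though, ten minutes of mere novelty would have to halve open-arm time nearly a week later, which seems unlikely. Even then, the exposure would still have caused the lasting change. A non-predator odour group is needed only if I want to claim that the effect is specific to predators.

Next I consider where else the smell goes. Volatiles can linger on cage plastic and gloves or drift across the room, reaching the controls. That would tend to shrink the difference, so it is a poor explanation for a halving. To act as a fresh stimulus during the maze test, the odour would have to persist selectively around exposed rats for six days, which is implausible without contact and with ordinary cleaning.

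Finally, could the rats simply be less active? General sluggishness large enough to halve open-arm time should show up in total distance, and the distances are similar.

I would conclude that a single ten-minute fox-urine exposure increased anxiety-like behaviour six days later in male Long-Evans rats, without evident locomotor suppression. Randomisation and the matched procedure support that causal reading. I would describe it as a lasting effect of fox-urine odour on open-arm avoidance, leaving open whether it is predator-specific, persists beyond six days or amounts to a broader PTSD-like state.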